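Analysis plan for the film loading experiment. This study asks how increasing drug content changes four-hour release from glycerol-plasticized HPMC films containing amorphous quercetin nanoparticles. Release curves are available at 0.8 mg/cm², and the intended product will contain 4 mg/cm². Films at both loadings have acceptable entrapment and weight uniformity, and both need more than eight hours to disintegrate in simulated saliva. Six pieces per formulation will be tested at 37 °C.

The primary outcome will be mass released per area, measured concurrently at 0.8, 2 and 4 mg/cm² and corrected for sampling withdrawals. Whole curves will also be reported as percentages of assayed payload.

The comparison will allow for a decrease. Neither square-root scaling nor constant released mass will serve as a lower bound, because amorphous drug may supersaturate a persistent gel and precipitate within it. Good entrapment does not exclude this. Calibration will therefore cover release below 1%, and initial samples will be minimally diluted.

Falling mass or an early plateau will trigger a spent-film assay, X-ray diffraction, and comparison of dose per medium volume with measured solubility. These checks are needed because the mechanism is inferred and may not extend to quercetin.

If release collapses, the first reformulation will replace HPMC with hydroxypropyl or pregelatinized starch. We will confirm faster disintegration and remeasure release, content uniformity and storage crystallinity. Plasticizer changes and minor polymer additions will be deferred, since benefits at low loading are unlikely to carry over.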